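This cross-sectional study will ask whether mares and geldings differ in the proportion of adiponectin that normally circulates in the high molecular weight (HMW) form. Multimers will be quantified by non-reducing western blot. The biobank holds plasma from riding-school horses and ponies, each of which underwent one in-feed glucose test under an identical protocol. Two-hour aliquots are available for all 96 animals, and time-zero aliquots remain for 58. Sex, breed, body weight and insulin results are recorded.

The primary analysis will use time-zero aliquots collected after at least three hours without hay or concentrates. The remaining animals will be resampled under those conditions where possible.

The two-hour set is complete and uniformly timed, but it cannot answer the question. A glucose meal raises HMW adiponectin with little change in the total, which inflates the HMW share in the plasma itself. The rise tends to be greater in mares, ponies and lighter animals, so it could create or conceal a sex difference.

We will divide HMW signal by total adiponectin signal within each resting sample, then regress this proportion on sex, body weight and horse or pony type. Two-hour values will never replace missing resting values. We will not rescale them, because individual responses vary, or adjust them for insulin or glucose, which appear to predict the rise poorly.

Where both aliquots exist, we will calculate the two-hour share minus the resting share, apply a Wilcoxon signed-rank test, and report the shift in each sex beside the primary estimate.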